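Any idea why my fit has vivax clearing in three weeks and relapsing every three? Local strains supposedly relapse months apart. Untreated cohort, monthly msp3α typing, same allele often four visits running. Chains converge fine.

Most likely the model is chopping long infections into short ones joined by relapses, making both duration and time to relapse too short. With monthly typing at one marker, an allele that persists looks the same as one that clears and returns between visits, and chains can converge without the data separating the two. Four consecutive positives span about three months, so persistence is the more natural reading if local relapses really are months apart.

Plot the clearance draws against the relapse draws and look for a ridge. Then refit with the mean relapse interval fixed at two, four and six months. If duration lengthens with little loss of fit, use a relapse prior based on local evidence and report that sensitivity. Your model may favour splitting even then, so simulate your design with infections lasting three to six months and infrequent relapses, and see whether it recovers them using the same priors.

If fast cycling still fits clearly better, check that the model allows missed detections, since otherwise every gap forces a clearance and a relapse. Retyping some samples will help anchor sensitivity. Also check whether the runs mostly involve common msp3α alleles, which can hide unrelated clones. Two or three diverse microsatellites would settle that.

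Should the rates remain inseparable or the simulations fail, report how long genotypes are carried, including relapses. Give three weeks only as a probable lower bound on mean duration, which could lie well above your credible interval.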